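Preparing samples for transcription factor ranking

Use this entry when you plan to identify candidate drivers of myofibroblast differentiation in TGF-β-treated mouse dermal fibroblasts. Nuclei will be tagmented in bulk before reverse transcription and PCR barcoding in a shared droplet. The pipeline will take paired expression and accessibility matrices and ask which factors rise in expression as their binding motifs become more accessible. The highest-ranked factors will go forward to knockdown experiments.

1. Set MgCl₂ to 4 mM in the droplet. This captures more RNA than 2 mM, but by itself lowers the ATAC fraction of reads in peaks (FRiP), leaving less signal for motif scores.
2. Before encapsulating, add unamplifiable decoy DNA to 1 µM final and a 3′-blocked complement of the Tn5 adapter to 0.5 µM final. This step matters most, as it recovers nearly all the lost FRiP while retaining the RNA. The additives probably curb leftover Tn5 and adapter priming, although the mechanism is unsettled.
3. Hold reverse transcription to 90 minutes at 42°C. Going longer trades FRiP for transcripts.
4. Review FRiP and UMIs per nucleus together, since the ranking draws on both libraries.
5. Validate any new platform, Tn5 load, primer set or additive dose, because the rescue is established only for mouse fibroblasts in one setup. From one tagmented sample, run duplicate reactions at 2 mM, 4 mM, and 4 mM with both additives. Compare at equal depth, using identical peaks and no FRiP cutoff.
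6. If FRiP drops and the additives cannot restore it, reduce magnesium or incubation time. Otherwise, run all treated and control samples with this mix.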